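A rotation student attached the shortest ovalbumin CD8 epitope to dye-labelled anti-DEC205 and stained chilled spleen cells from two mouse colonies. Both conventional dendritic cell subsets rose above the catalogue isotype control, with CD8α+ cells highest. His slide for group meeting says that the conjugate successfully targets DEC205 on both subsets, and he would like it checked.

Compete the staining with free epitope, and do the same for an isotype carrying equal peptide. The coupled epitope can itself bind chilled dendritic cells, including those without DEC205, which the catalogue control misses. Preincubate for 15 minutes with 15 µM peptide, 100 µg/ml unlabelled anti-DEC205, both or neither, then stain below saturation. Signal that resists the antibody but yields to peptide points to cargo binding. If he finds it, he should correct the slide, lengthen the peptide or genetically fuse whole antigen, and verify that receptor blockade now removes all staining.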